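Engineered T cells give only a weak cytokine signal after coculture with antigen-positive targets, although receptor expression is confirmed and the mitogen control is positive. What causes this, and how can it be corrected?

The likeliest cause is too little antigen displayed on the targets. Mitogen bypasses the engineered receptor, so it only shows that the cells can make cytokine.

The quickest test is to compare your targets with a known high-expressing line and, for a TCR, the same targets pulsed with 1 µM peptide. For a CAR, use plate-bound antigen. A strong response implicates the targets, while uniformly weak responses implicate the receptor or assay.

- If presentation is poor, check surface antigen or the restricting HLA allele. For TCRs, pretreat targets with 100 to 500 U/mL IFNγ for 24 to 48 hours, then wash. Harvest without trypsin for sensitive CAR epitopes.
- If the assay is suboptimal, use round-bottom wells at 1:1 and gate on receptor-positive cells. Allow five to six hours with brefeldin A for intracellular staining, or 18 to 24 hours without it for ELISA.
- If the cells were recently stimulated or thawed, rest them overnight in little or no IL-2. High background with PD-1 and TIM-3 suggests tonic signaling, which calls for lower expression or a redesign.
- If the receptor is weak, check multimer binding and CD8 dependence. Mouse constant regions or endogenous TCR knockout reduce mispairing.

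If cytokine remains low, measure killing before changing receptors, since it often needs less antigen.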